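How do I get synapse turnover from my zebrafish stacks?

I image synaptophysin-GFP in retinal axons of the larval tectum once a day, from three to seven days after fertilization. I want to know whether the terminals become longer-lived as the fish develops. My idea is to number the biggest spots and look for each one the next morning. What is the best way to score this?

Count spots in the same volume each day and report net density change, without pairing individuals. Developing presynaptic puncta can move, split and merge within minutes, and one that relocates scores as both a loss and a gain. Big ones move too, so selecting them still inflates turnover, probably most in your youngest larvae. That could mimic stabilization. Follow individuals only in movies, with stacks every 30 seconds for up to 30 minutes. The evidence is limited and comes from mice, so record these at each age to check your fish.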